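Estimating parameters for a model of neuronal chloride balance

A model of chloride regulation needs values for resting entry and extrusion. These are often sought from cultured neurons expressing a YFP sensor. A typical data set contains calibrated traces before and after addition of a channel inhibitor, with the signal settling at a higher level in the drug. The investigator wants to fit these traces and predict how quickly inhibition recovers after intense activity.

The fit depends on what caused the higher plateau. An inhibitor may depolarize the membrane and increase entry through unblocked pathways. A model with fixed voltage could misassign that gain to weaker extrusion and predict recovery that is too slow. Subtracting it as a pH artifact could erase real chloride.

Two measurements should therefore precede fitting. First, repeat the treatment with bath chloride lowered to about 8 mM using gluconate. An abolished rise supports influx, whereas a surviving rise suggests pH or optical effects. Verify pH independently, since substitution can change it. Second, record the drug's voltage effect in current clamp and enter it into the model. At room temperature, passive chloride approaches [Cl]out × 10^(Vm/59), with Vm in millivolts. With 140 mM outside, moving from −70 to −60 mV raises this value from about 9 to 13 mM.

Confirm with gramicidin recordings that Vm exceeds the chloride reversal potential. Evaluate baseline, peak and recovery separately, because inhibitors may also affect transporters. The voltage explanation rests on limited evidence and should be checked by repeating the treatment under voltage clamp.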